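Specific enzymes are used to detect a sulfated mannan, a sugar polymer released by diatoms. In medium that has only been concentrated and desalted, they can report nothing although it is present. Other sulfated polymers possibly inhibit them, and separation by charge restores detection.

Another enzyme shortens chondroitin sulfate chains for mass spectrometry. Co-purified nucleic acids inhibit it, so the expected products are scarce unless a nuclease is used first. Both preparations preserve the target but also seem to preserve an obstacle to seeing it.

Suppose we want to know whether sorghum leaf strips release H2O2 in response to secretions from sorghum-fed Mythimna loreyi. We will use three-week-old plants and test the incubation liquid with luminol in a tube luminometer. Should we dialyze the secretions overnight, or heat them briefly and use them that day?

Heating leaves a mixture's stable constituents in place, and any that impede detection will make the target seem scarce. The secretions resemble the unfractionated medium, with luminol as the exposed reaction. From rice-fed larvae, they suppress its light even at 1:500 and can hide the rice leaf burst. Sorghum might likewise be misjudged as inert.

Prefer dialysis. It fails for the mannan, whose suspected inhibitors are large, but here they appear to be small. Use a 3.5 kDa membrane. Since the diet differs, compare recovery of 2 µM H2O2 in water and in crude and dialyzed secretions at working strength, dialyzing further if needed. Then apply the retained fraction at 1:100 and look for a rise over water controls at one, three and five hours.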